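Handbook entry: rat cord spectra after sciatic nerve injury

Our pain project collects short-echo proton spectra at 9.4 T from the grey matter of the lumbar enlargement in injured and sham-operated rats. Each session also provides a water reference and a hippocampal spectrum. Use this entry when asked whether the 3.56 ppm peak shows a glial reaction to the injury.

Glycine appears to dominate this peak in mouse lumbar grey matter, so the brain's myo-inositol label may mislead. That evidence is narrow, and these steps test it in rats.

1. Include both glycine and myo-inositol in a sequence-matched basis from the outset. This matters most, because omitted glycine can be counted as myo-inositol.
2. Keep voxel placement consistent, since tissue composition affects glycine. Reject water linewidths above about 28 Hz, which worsen overlap.
3. Fit out to 4.2 ppm, because a real myo-inositol increase also raises its 4.06 ppm resonance.
4. Refit without glycine to test its contribution. Residuals at 3.45–3.65 ppm should clearly worsen in cord but not hippocampus.
5. Accept Cramér-Rao bounds up to about 15%, listing passes per group. If myo-inositol mostly fails, its change is undetermined.
6. Scan phantoms and a few rats at an echo time near 30 ms, where coupling suppresses myo-inositol while glycine persists.
7. Verify creatine against water, because falling creatine inflates ratios.
8. Stain astrocytes and microglia before claiming gliosis, which this peak cannot establish.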